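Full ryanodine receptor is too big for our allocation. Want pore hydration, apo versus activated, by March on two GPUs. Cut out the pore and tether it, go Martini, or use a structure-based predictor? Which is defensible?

Cut out the pore and tether it for equilibration, using atomistic water. Keep S5, the pore helix, filter and S6 with its cytoplasmic extension, cap the ends, and embed in POPC with CHARMM36m. Restrain the alpha carbons at about 1 kcal/mol/Å² for 50 ns, then run three to five unrestrained 200 ns replicas per state, roughly two weeks on your GPUs. Drying can require the helices to move inward, so tethers can keep a closed pore wet.

Compare water density along the pore, starting from both wet and emptied gates, and repeat once with restraints, reporting deposited and relaxed conformations separately. Cut pores can drift, so trust apo narrowing only if it is modest, reproducible and absent from the activated state. Choose structures with well resolved gate side chains.

- A predictor such as the CHAP heuristic is a useful same-day screen or fallback, but thin evidence alone.
- Martini suits lipid questions, but each standard water bead represents four molecules, too coarse for a narrow gate.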